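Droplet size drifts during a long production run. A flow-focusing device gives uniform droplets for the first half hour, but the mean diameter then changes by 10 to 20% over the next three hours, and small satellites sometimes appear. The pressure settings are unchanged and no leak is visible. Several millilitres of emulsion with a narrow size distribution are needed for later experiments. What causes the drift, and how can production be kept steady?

My best bet is a gradual change in wetting at the junction, which shifts the pinch-off point and would explain both the drift and the satellites. The other main candidates are changing liquid levels and growing resistance from debris or droplets accumulating in the outlet, since fixed pressure does not guarantee fixed flow.

Compare early and late images of the junction. If the dispersed phase has begun clinging to a wall, use a freshly treated chip and prime it with continuous phase for 15 minutes. Oil in water needs glass or a durable hydrophilic coating such as polyvinyl alcohol, because plasma treatment of PDMS wears off. Water in oil needs a hydrophobic coating, fluorinated for fluorinated oils.

If the walls look clean, restore the starting liquid levels. Recovery points to hydrostatic drift, as each centimetre of water contributes about 1 mbar. Use wide reservoirs, fix the outlet height, and add narrow inlet tubing so you can run at a few hundred mbar. If flushing restores the size instead, filter both liquids at 0.2 to 0.45 µm and fit a shorter, wider outlet. Keep the temperature steady too, since warming lowers viscosity.

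For the production run, measure the diameter every ten minutes and trim the dispersed phase pressure accordingly. Change vials every 20 minutes and pool only matching fractions, so late drift cannot spoil the batch.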